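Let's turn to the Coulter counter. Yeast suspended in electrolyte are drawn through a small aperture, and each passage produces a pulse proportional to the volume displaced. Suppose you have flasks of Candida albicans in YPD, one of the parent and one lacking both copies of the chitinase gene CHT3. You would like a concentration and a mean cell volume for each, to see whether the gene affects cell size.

What happens when six attached cells go through together? You get one large pulse. This mutant stays attached in YPD broth, so you would conclude that it makes fewer, bigger cells. Cutting off the large pulses leaves a selected population, and a sonicator may not sever the septa.

The useful fact is that the attachment depends on culture conditions. So put both strains on Winge agar, which is 0.3% yeast extract, 0.2% glucose and 2% agar by weight per volume. Give them 24 hours at 30°C, restreak, and give them 14 more. Then take them straight off the plate, wash, and suspend in PBS. Don't return them to liquid medium, even liquid Winge, which people use to induce filaments.

This rests on limited, qualitative evidence, so look before you measure. For a few hundred particles per strain, divide cell bodies by particles. The strains should agree, while mutant from your original flask should score higher. If they don't agree, size individual cells microscopically. And label your volumes with the medium and growth phase, because those influence size too.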